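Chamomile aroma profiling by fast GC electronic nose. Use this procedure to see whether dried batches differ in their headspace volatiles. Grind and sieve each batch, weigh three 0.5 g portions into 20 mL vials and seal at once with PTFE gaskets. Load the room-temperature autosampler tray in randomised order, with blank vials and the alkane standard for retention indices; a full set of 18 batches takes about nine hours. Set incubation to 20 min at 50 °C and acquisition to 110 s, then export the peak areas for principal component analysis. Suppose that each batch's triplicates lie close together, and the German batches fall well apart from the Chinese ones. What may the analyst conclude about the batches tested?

A volatile molecule in dried chamomile sits largely within oil glands or sorbed to plant tissue until grinding exposes it. Some of the lightest compounds then escape during sieving and weighing. This could distort a comparison if batches stood open for very different times, but each receives the same preparation and its portions are sealed at once. The loss should therefore be modest and broadly shared, and the remaining aroma is that of the freshly ground material.

Once sealed in, the molecule moves between powder and headspace for anything from minutes to about nine hours. It could leak, oxidise or be transformed by enzymes. However, PTFE takes up little, the dry tissue offers enzymes little water, and terpene oxidation at room temperature is generally slow on this timescale. To create the observed separation, ageing would have to be large and aligned with origin. Randomisation spreads the waiting times across batches, so appreciable ageing or instrument drift would scatter the triplicates. Their tight grouping shows that these effects are small beside the separation.

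The molecule then spends 20 minutes at 50 °C, which shifts it towards the gas phase with little chemical change, before being sampled and separated within 110 seconds. Every vial receives this same mild treatment. Heavy oil constituents will be under-represented and some peaks may overlap, but the measurement still reflects the headspace of interest.

The analyst may conclude that the German batches tested differ reproducibly from the Chinese batches tested in their headspace volatile profiles under these conditions. Principal component analysis does not use the origin labels, so it has not forced that separation. The loadings indicate which peaks contribute, with retention indices giving tentative identities. Whether the difference arises from growing location, cultivar, drying or storage history is a separate question.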